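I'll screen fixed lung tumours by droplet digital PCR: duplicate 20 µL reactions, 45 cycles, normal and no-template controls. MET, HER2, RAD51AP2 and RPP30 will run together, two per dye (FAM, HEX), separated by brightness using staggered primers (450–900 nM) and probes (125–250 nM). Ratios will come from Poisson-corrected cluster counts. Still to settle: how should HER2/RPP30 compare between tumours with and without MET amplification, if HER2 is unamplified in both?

Your templates enter droplets essentially independently, so extra MET copies do not displace HER2 or RPP30. They simply move some droplets from single-positive into multiple-positive clusters. As long as you count every cluster containing a given target before applying the Poisson correction, MET abundance drops out of the HER2/RPP30 ratio.

The main thing I would consider is misclassification between assays sharing a dye. Damaged DNA produces rain, so if MET is the brighter assay, weak MET droplets could fall into its partner's gate. That would raise the ratio if the partner is HER2 and lower it if it is RPP30. As a rough illustration, if 1% of MET droplets landed there, fourfold amplification would add about 3% to the partner's count. Imitating a HER2 doubling would need about a third of them to be misplaced, which would be an obvious smear. Very high amplification is less forgiving, so inspect those plots and repeat any poorly separated sample with the assays in separate wells.

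Competition in shared droplets could also dim the weaker assay. At the modest loading usual for fixed tissue, though, most droplets contain no more than one target, and each assay has its own primers and probe. With 45 cycles, competition should generally shift the double-positive clusters without erasing them. Diluting any sample with crowded MET-positive clusters would address this.

I would expect HER2/RPP30 to be essentially the same in tumours with and without MET amplification, and close to 1. Fragmentation may pull both groups somewhat lower if the HER2 amplicon is longer, and chromosome gains or losses will add scatter between tumours, but MET amplification itself should not produce a meaningful shift.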